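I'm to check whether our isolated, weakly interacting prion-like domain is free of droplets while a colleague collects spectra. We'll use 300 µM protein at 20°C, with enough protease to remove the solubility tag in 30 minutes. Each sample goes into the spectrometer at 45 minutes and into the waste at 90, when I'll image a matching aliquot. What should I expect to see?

Leftover tag is the obvious concern, but digestion ends a quarter of an hour before recording begins.

More interesting is that I'm taking one early look at something sluggish, and one look can't distinguish "never" from "not yet". In yeast that have stopped growing, a dye bound for the digestive compartment is still in transit long after it would have arrived in growing cells. Domains like ours can remain clear for 10–12 hours and then condense, so my image would be useless for setting a bound on the threshold.

But the delay only misleads if my claim extends past the observation, and these samples are discarded at 90 minutes. Droplets that would have formed overnight can't affect the spectra. I expect a clear field. I'll image as planned and, if so, write "no droplets at 90 minutes".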